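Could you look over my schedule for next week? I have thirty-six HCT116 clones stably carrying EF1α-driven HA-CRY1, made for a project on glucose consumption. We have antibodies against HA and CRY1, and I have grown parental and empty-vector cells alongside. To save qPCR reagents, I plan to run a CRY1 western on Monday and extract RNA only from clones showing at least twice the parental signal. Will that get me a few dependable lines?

Please drop Monday's cutoff, because it could eliminate working clones before you test them. Sustained CRY1 turns down its own gene and depletes its protective PER partners. Total protein may end up below parental even with strong repression and a tenfold excess of mRNA. How often this happens is unknown, so leave room for it without insisting on it.

1. Use Monday for an HA blot. Every clone with full-length protein goes forward, including the weak ones.
2. Probe equally loaded lysates for CRY1, exposing for signals at or below parental. Record the tagged band, the native band and their sum. A fading native band is encouraging.
3. Run DBP qPCR on all HA-positive clones, calculating 2^(−ΔΔCt) against your controls. Avoid GAPDH as the reference, since CRY can repress glycolysis.
4. Check that PER1 and PER2 decline and BMAL1 rises.
5. Keep several independent clones that fit this pattern and repeatedly lower DBP by more than control replicates vary.

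Leave glucose consumption out of the selection, as that is the outcome you want to test.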